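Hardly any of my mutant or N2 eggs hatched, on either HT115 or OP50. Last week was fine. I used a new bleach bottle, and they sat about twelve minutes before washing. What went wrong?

You almost certainly over-bleached them. Twelve minutes is long enough to kill embryos, and the new bottle is probably stronger, since bleach weakens in storage. Check the label too, as products range from about 3% to over 8% hypochlorite, and you want plain bleach without thickeners or scent.

Next time, mix 3.5 mL of worms in water with 1 mL of 5 to 6% bleach and 0.5 mL of 5 M NaOH, using proportionally less bleach if yours is stronger. Vortex and check every minute, and stop when most adults have broken open, usually at four to six minutes. Immediately fill the 15 mL tube with M9, spin for 30 to 60 seconds at about 1,000 g, and wash three times. Bleaching continues during that first spin, so don't wait for every carcass to vanish.

Try a small N2 batch first, and expect most eggs to hatch overnight. If they don't, halve the bleach. If you need synchronized worms sooner, let adults lay on a plate for two hours and then remove them.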